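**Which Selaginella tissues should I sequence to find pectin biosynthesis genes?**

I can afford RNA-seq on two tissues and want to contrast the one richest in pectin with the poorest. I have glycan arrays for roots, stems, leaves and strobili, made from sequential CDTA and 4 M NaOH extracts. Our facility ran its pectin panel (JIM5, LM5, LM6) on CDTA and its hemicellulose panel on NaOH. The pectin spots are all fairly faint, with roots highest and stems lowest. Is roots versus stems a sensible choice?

**Best answer**

You cannot rank those tissues yet, because most of the extractable pectin signal is probably in the NaOH samples. Selaginella differs from most land plants in that CDTA releases its homogalacturonan, galactan and arabinan epitopes poorly. The reason is unknown. Your roots may simply give up a little more to CDTA than your stems do.

Do the following before paying for libraries.

1. Ask the facility to run the whole pectin panel on the NaOH extracts. This matters most. They may object that alkali strips the esters JIM5 prefers, but JIM5 can still recognize homogalacturonan extracted with 4 M NaOH. Labs differ on how well, so request LM19 too, which binds the unesterified form.
2. If there is enough antibody, rerun CDTA alongside. The evidence rests mostly on one species, and this checks yours. The hemicellulose panel needs no change.
3. Take unsaturated spots corresponding to equal starting wall mass. For each antibody and tissue, add the two signals, then calculate the alkali share as NaOH / (CDTA + NaOH). The sum gives a provisional ranking, and the share shows how much signal CDTA alone missed. Neither measures pectin mass, and the NaOH signal cannot tell you about esterification in the living plant.
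4. Test any doubtful signal with increasing doses of the matching enzyme, such as galactanase for LM5, against buffer-only pretreatment. Genuine binding should weaken or vanish.
5. Before naming a tissue as your poorest, measure sugars, including galacturonic acid, in its starting walls, both extracts and the final pellet. Do the same for the richest candidate. Spikemoss walls can retain a lot through both solvents, even with prolonged extraction, and immunolabeling sections helps reveal that remainder.

Then pick the pair on which the arrays and sugar data agree. It might still be roots and stems, but choosing now risks spending your budget on a difference in extractability.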